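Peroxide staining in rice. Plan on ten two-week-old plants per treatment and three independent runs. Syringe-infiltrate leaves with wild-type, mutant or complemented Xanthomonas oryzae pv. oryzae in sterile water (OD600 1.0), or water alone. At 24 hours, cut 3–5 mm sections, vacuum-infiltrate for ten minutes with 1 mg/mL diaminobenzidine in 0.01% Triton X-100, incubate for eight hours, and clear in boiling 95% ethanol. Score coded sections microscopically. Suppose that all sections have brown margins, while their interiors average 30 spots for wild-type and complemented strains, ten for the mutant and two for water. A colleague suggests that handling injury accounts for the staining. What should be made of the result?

Wounding does generate peroxide, and the brown margins on every section are what cutting should produce. For handling to explain the interior spots too, it would have to differ systematically between treatments. Yet the water controls receive the same syringe pressure, cutting, vacuum and eight-hour incubation, and they average only two spots. That is the measured contribution of handling, against ten for the mutant and 30 for wild-type. Any interaction between injury and simply having bacteria present is shared by all three strains, which go in at the same density. Uneven technique is also very unlikely to track genotype across ten plants per treatment and three runs, and coding protects the scoring.

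I'll exclude the margins consistently, average sections within plants, and compare treatments with run as a block. Handling accounts for the edges and a small background. The interior staining reflects bacterially induced peroxide accumulation, with the mutant eliciting about a third as many spots as wild-type at 24 hours and complementation restoring the full response.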